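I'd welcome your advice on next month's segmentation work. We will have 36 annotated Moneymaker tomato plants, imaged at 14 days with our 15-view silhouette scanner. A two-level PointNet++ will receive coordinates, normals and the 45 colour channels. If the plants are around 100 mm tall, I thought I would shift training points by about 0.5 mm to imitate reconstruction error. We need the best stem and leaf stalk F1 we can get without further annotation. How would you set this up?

I would start with shifts of about 8 mm on those plants. Your proposed value is 0.5% of height, and jitter that light makes almost no difference in this setup. A standard deviation of 4-11% gives stems and leaf stalks around 0.15 more F1 than training without augmentation. The seedlings will look like fuzz, but please keep those settings in the comparison.

First, reserve separate validation and test plants. Centre each cloud and map its height onto 0-1, then add an independent Gaussian draw to every training coordinate. Your 8 mm becomes σ = 0.08. The full comparison should cover zero, 0.005, 0.01 through 0.09 at intervals of 0.01, and 0.11, with five training runs at each. Expect the scores to level off from roughly 0.04.

Give per-batch point resampling and rotation around the vertical axis their own runs too. Either one recovers about two thirds as much as heavy jitter, with no more annotation.

Adopt the setting with the highest mean validation stem F1, and report its performance on the reserved test plants.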